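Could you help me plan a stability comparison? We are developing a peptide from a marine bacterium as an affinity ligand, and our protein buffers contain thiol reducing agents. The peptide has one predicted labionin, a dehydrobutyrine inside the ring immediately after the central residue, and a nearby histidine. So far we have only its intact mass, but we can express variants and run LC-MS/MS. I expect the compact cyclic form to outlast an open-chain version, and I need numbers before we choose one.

Losses in such buffers arise when a thiol adds across the double bond of dehydrobutyrine (Dhb), giving a heavier species. Linear Dhb reacts poorly, but labionin formation can activate a Dhb placed like yours, despite the neighboring quaternary carbon. Ranking by steric shielding could therefore reverse the true order and underestimate conversion more than tenfold. Local distortion is the likely cause, although that remains tentative.

1. Build the linear control by changing the ring-forming serines and cysteine to alanine. Confirm that its threonine is still dehydrated.

2. Establish the rings independently, since the interpretation rests on this. Check for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the rings. Use hydrolysis, derivatization and LC-MS to exclude isobaric lanthionine plus dehydroalanine.

3. Make sure that the Dhb is free. Some synthetases add histidine to it without a mass change, so protect or replace yours. An alanine variant, with its rings verified, also tests whether histidine drives the reactivity. Leave the threonine alone, because mutating it can switch the product to lanthionine.

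4. Incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Measure the +78.01 Da species at one and five hours. Harsher conditions could hide the difference.

5. Calculate f = adduct/(adduct + unreacted), assuming similar ionization. Check that k = −ln(1 − f)/t agrees at both times.

Be prepared to lose about a third of the cyclic form in an hour and most of it in five, with little change in the linear one. A single growing adduct on verified labionin need not mean failed cyclization, and an unlabeled control can still contain Dhb.

These expectations rest on one scaffold, so choose using your own rates, and repeat the incubation in your working buffer. Test weaker nucleophiles separately, because reactivity toward thiols does not guarantee that they will add.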